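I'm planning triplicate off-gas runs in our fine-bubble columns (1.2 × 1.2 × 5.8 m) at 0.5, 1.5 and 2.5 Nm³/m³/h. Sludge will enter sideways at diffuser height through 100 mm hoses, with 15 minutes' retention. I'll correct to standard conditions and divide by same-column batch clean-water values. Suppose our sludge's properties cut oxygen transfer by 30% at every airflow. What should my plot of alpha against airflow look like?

At first sight, you should get a flat line at 0.70. That assumes the sludge and clean-water runs have the same flow pattern, though, and only the sludge runs have an inflow. Is it strong enough to matter?

Replacing 8.35 m³ every 15 minutes takes about 33 m³/h, or roughly 1.2 m/s through one hose and 0.6 m/s through two. Bubbles rise at only about 0.25 m/s, so that is a substantial crossflow right where they form. It can detach smaller bubbles and spread the plume, improving transfer, and your calculation would credit that to the sludge. The jet stays constant while air-driven mixing drops fivefold across your range, so it should matter most at 0.5 Nm³/m³/h.

I would therefore expect alpha to sit above 0.70 at the lowest airflow and fall towards 0.70 as airflow rises. The size of that excess needs measuring, so repeat the clean-water tests with water recirculating through the same hoses at the same rate. Against that reference, the plot should flatten near 0.70.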